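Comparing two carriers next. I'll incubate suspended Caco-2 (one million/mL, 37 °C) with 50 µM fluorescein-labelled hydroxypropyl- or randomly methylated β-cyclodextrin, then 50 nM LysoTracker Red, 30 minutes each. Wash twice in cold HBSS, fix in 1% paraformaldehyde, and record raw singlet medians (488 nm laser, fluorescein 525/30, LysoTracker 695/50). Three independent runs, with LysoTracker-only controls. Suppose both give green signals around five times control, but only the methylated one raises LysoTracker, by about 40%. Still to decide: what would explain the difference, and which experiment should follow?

Your LysoTracker-only controls cannot reveal fluorescein spilling into 695/50, and that deserves thought because 488 nm excites LysoTracker Red poorly. However, spillover scales with the green signal. Both carriers give about the same green, so both should gain about the same red. The hydroxypropyl sample shows no rise, which makes spillover too small to explain 40% in the methylated sample.

The other step those controls could miss is washing and fixation, which weakens lysosomal pH gradients and releases some dye. A shared loss would mostly shrink the signal. To create your difference, the methylated carrier would have to improve retention by roughly 40%, which is possible but less likely than a difference already present in the live cells. Gross membrane damage is also unlikely, since substantial cholesterol stripping usually needs millimolar cyclodextrin and leaky lysosomes would lose dye.

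The likeliest reading is a modest, carrier-specific increase in LysoTracker accumulation at similar apparent uptake. The methylated derivative is more lipophilic and binds cholesterol more strongly, so altered endosomal trafficking that enlarges the acidic compartment is a reasonable hypothesis. Intensity cannot separate vesicle size, number and acidity, and an hour is short for making new lysosomes.

Next, image live cells by confocal microscopy, exciting LysoTracker at 561 nm, and measure vesicle number, size, intensity and overlap with each carrier, remembering that acid dims fluorescein. Include unlabelled cyclodextrins, carrier-only samples and bafilomycin A1. A bafilomycin-sensitive increase with the unlabelled methylated carrier would confirm an effect on acidic compartments.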